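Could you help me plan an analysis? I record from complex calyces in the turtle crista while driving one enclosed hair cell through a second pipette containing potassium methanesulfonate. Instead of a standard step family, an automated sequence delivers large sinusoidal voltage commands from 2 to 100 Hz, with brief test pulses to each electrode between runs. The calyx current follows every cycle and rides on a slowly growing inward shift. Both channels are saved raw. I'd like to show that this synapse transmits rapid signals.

Your sinusoids need a control first. If the hair cell seal gave way during the sequence, each positive swing could expel pipette K+ onto the calyx. Cycle-by-cycle following and a slow shift could then appear with no working synapse.

Start with the hair cell electrode, which matters most. For every run, divide holding voltage by raw holding current and look for more than roughly 100 MΩ. Confirm membrane capacity transients in the test pulses on both sides of that run. Plot current against offset-corrected voltage for the slowest sinusoid. Voltage-gated channels should bend the plot, whereas an unsealed pipette gives a straight line through the origin.

In new recordings, interleave large steps from −100 mV to reveal hair cell activation and tails. These also let you check the calyx for two signs of artifact: symmetric on and off jumps, and a slow time constant within about 10% of that from its own +10 mV step.

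Calculate gain and phase only for validated runs. These cutoffs rest on limited mouse recordings, so check them by deliberately breaking the hair cell seal after an experiment and repeating the sequence.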